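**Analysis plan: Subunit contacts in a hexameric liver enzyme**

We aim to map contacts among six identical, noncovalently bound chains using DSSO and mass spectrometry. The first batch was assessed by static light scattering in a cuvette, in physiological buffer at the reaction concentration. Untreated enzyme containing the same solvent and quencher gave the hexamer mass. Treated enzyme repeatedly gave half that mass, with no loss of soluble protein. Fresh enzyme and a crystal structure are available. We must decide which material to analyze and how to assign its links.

**Decision on the first batch**

We will reject this batch as a source of hexamer restraints. Apparent dissociation deserves a second look by size-exclusion chromatography when it comes from a native gel, because electrophoresis can separate a DSSO-treated complex that is intact in solution. Our measurement involved no electrophoresis and was made in solution at the working concentration. The halved mass therefore indicates real dissociation, and no further confirmation is planned.

**Procedure for replacement material**

1. We will treat fresh aliquots with lower DSSO amounts and shorter incubations, then quench them. Each will have a matched control without cross-linker.
2. We will repeat the scattering measurement and advance a condition that retains the control's mass. Because scattering reports an average, we will also check for aggregates that could conceal smaller species.
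3. We will run treated and control samples on reducing and nonreducing SDS gels to separate the effects of DSSO from those of existing disulfides. Persistent monomer or a weak six-chain band will not disqualify a sample. Small or lysine-free interfaces may remain unbridged however much reagent is supplied.
4. We will digest the reduced monomer band and each oligomer band separately and acquire mass spectra for each digest.
5. We will classify links found in the monomer as intrasubunit. An oligomer link will count as intersubunit only when extracted ion intensities show that it is absent from the monomer. Absence from an identification list will not suffice.
6. We will measure the alpha carbon distance for each link on the crystal structure, expecting most to fall within about 26 Å. Outliers will be examined for flexibility, model error or contaminating conformations.

**Limits of interpretation**

A retained hexamer mass will support the assembly state without establishing an unchanged conformation. We will not infer that a contact is missing merely because it yields no links.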